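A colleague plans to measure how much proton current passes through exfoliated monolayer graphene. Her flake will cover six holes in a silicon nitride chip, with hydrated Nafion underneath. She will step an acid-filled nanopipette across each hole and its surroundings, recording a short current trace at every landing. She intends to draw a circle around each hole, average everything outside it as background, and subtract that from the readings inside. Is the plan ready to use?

The background region needs changing. In exfoliated monolayer hexagonal boron nitride (hBN) mounted this way, some wrinkles that connect to a hole carry proton current out over the nitride, even into the map of the next hole. Averaging everything outside the circle then counts signal as background, and the subtraction removes too much. This is established only for that hBN system, but leaving wrinkles out of a graphene blank costs just a few pixels. She should proceed as follows.

1. Screen the devices, and reject any with a strong Raman D peak or a helium leak.
2. Locate the wrinkles before choosing a background. One way is to take an atomic force microscopy image after Nafion coating. Cover all six holes, since a wrinkle at the edge of one map may lead to a hole outside it.
3. Confirm that bare Nafion gives far more current than Nafion covered by graphene.
4. Build each map from settled current, such as the final 100 ms of a 500 ms landing, and align it with the height image using the hole rims.
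5. Mark supported pixels that exceed the noise. If they follow a wrinkle to any hole, list them separately without naming a mechanism. If no wrinkle connects them to a hole, investigate leakage or damage.
6. Retain the hotspots at wrinkles and rims over the holes. These are expected in exfoliated graphene, and neither pinholes nor uneven probe wetting accounts for them.
7. Select flat graphene on intact nitride, well clear of every wrinkle and rim. Calculate each net current as the settled pixel current minus the mean of this selection.

With that flat selection replacing everything outside the circle, she can go ahead.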